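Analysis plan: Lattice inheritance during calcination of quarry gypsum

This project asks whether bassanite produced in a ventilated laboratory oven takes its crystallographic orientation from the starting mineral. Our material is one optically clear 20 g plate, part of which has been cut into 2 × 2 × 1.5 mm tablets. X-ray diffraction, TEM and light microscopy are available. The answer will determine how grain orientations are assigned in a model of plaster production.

Size at the time of heating will be the main variable. Tablets can keep their form and carry aligned needles while becoming essentially random within, apparently through dissolution and reprecipitation in trapped water. Surface imaging would overstate their alignment, and bulk diffraction would conceal any inheritance. The primary test will therefore use fine grains.

1. We will grind unheated material to pass a 35 µm sieve, then heat powder and tablets uncovered at 130 °C for one hour.
2. We will calculate converted fraction as percentage mass loss divided by 15.7. A loss nearing 20.9% signals soluble anhydrite, which quickly returns to bassanite in air. Products will be held under dry nitrogen.
3. Powder will be transferred in absolute ethanol to carbon-coated grids. We will promptly record electron diffraction below about 3,000 electrons/Å², covering several grains and positions because each pattern samples only a few hundred nanometres. Single-crystal spots from porous, originally single grains will count as support for inheritance.
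4. We will screen for beam damage. Disappearance of weak h0l spots with odd l will be read as insoluble anhydrite. New rings will be checked against calcium oxide before assignment to bassanite.
5. Tablets will undergo a full rotation in 5° increments with Mo-Kα radiation and an area detector. Featureless pole figures will not overrule oriented fine grains.
6. A further tablet, heated at 100 °C for 30 minutes, will be viewed in transmitted light while still transparent. Cavities and disordered internal fibres would support the trapped-water explanation.

We will use the C2/c setting, in which gypsum [100] should become the bassanite c-axis. Confirming that relationship for oven heating requires indexing the parent too.

The crossover size is unknown, so any threshold in the model will require a thickness series measured by a single technique. Conclusions will not extend to humid or sealed calcination.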